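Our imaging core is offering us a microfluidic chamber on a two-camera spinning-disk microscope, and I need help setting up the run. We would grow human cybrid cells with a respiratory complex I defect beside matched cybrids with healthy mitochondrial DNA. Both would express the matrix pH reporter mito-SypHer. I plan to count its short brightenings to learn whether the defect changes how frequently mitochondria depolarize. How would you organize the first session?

What catches my eye is that your question concerns voltage while your reporter senses pH. The two can part company: cultured mouse embryonic fibroblasts lacking the fusion protein OPA1 depolarize about as often as normal but show almost no pH flashes, although results are mixed across laboratories. Whether respiratory defects do likewise is unsettled. If yours does, you would undercount the mutant's events.

Give the second camera to the potential dye TMRM, at a nonquenching dose, and record both signals at 37°C about once per second. Identify a few dozen sharp, reversible TMRM drops per line without consulting SypHer. Then score each for a local pH rise starting within one frame. Report drops per cell per minute and the proportion that flashed.

*How much can I trust TMRM in such sick cells, and what if it shows hardly anything?*

It can reveal a drop only where there is enough starting signal. If events are scarce, verify dye loading and that the mitochondria are polarized. Correct poor loading and repeat. If they are already largely depolarized at rest, report that and leave out the rate comparison.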